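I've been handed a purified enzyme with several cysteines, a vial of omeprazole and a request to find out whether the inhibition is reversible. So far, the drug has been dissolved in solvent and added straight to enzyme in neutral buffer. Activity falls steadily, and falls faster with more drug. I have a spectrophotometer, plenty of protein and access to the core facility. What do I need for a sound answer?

My first thought is a disulfide that DTT will remove, but that chemistry comes from acid activation, and this drug has seen no acid. It could form a reduction-resistant adduct, probably with cysteine sulfur joined to benzimidazole C2. In that case DTT would stop the decline and give nothing back.

First, I'll control pH history by running unacidified and acid-activated drug at one final pH.

Next, I'll fit A(t) = A₀exp(−kt) at several excess drug concentrations. The slope of k against concentration is the second-order constant, and the half-life, 0.693/k, helps me time my additions.

The central test is to add DTT to separate samples at around 75%, 50% and 20% activity, beside a reaction without it. I mustn't mistake a level trace for recovery, since removing free drug explains that. I need an actual rise. The earliest sample matters because slow damage will have had little time to build.

Then I'll count thiols before and after 15 minutes in 5 mM DTT. Modified protein can precipitate and DTT reacts with Ellman's reagent, so I'll spin, desalt and remeasure protein. In SDS with a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration). Recovery of both thiols and activity suggests a disulfide. Thiols alone suggest lasting damage, and neither suggests a resistant adduct. I'll need mutants to learn which modified cysteine matters.

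Finally, I'll check folding by circular dichroism and assembly by size exclusion, then submit reduced protein for tandem mass spectrometry. The pyridine portion may be lost, so I'll calculate both one-ring and two-ring shifts. Simple methoxybenzimidazolyl substitution gives +146.05 Da.

The evidence for this chemistry is narrow, and the bond is less certain than the resistance. I'll also reduce a denatured sample to test for a buried disulfide before I write anything up.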